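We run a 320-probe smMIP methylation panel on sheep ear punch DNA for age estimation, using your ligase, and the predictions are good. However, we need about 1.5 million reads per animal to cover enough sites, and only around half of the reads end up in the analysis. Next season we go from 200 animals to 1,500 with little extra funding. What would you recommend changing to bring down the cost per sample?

I'd shrink and rebalance the panel first. Using your 200 animals, refit the age model with cross-validation, aiming for 50 to 100 reliable probes. Dilute the read hogs and boost weak, informative probes five to tenfold. Around 200,000 to 300,000 reads per animal is a reasonable goal, which you can check by downsampling existing data.

Next, see why half the reads are lost. Short, empty circles are likeliest, so use less probe and gel purify the pooled library. If they persist and you use Stoffel with Ampligase, test 5 to 50 nM dNTPs for 16 hours at 50 °C against your current fill, since less dNTP gives more inserts in some protocols but not others. If the lost reads are UMI duplicates, sequence less or add more DNA. If they're off target, drop the offending probes.

Confirm accuracy on about 48 known-age animals, since repooling or changing the fill can shift the calibration. Try half-volume reactions in that pilot too, then buy enough dual indexes to put the season on one or two large outsourced runs.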